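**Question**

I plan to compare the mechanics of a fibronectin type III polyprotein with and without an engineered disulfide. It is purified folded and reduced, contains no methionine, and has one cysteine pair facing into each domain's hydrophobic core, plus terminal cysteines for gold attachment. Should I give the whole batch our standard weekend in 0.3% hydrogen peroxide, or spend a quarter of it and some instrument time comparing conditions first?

**Best answer**

Most people would warn you about peroxide attacking methionine, but you have none.

I would look instead at where the target sits. When an agent must cross a tight covering, a standard exposure guarantees little, and whatever is best covered responds least. Worm microscopists meet this when antibodies fail to stain cells beneath an underdigested cuticle. For unknown reasons, a digestion time that opens one strain leaves another sealed.

Your covering is the folded domain. In titin Ig domains, buried pairs remain mostly reduced after days in 0.3% peroxide, probably because it cannot get in. I suspect yours will too, in which case you would compare two largely reduced samples and decide that the disulfide does nothing.

So run the pilot, and include copper, which gets most titin pairs oxidized overnight. Remove reductants and EDTA, then incubate aliquots overnight with 1 mM CuCl₂ and 0.3% peroxide, at both 4 °C and room temperature. Keep untreated and peroxide-only aliquots for comparison. Follow with 20 mM TCEP for 30–60 minutes on ice, which should release the terminal thiols and leave well-buried bonds alone, then run size exclusion. Commit the batch to whichever condition gives the largest share of shortened unfolding steps without aggregation or unexpected mass changes.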